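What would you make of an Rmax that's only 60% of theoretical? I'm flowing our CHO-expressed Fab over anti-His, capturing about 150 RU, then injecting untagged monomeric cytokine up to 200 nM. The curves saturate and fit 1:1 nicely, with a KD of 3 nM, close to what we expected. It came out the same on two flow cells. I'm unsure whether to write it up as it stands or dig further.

I'd write it up. An Rmax of 60% of theoretical is a little low but not unusual for a captured ligand, and an inactive fraction generally reduces the signal without changing the KD. Saturation, a good 1:1 fit and agreement across flow cells all support your result.

First, spend ten minutes checking the calculation. Expected Rmax is the cytokine mass divided by the Fab mass, multiplied by the capture level. Use the level just before the cytokine injection, since His-tagged proteins can drift off anti-His surfaces and an early report point overstates what remains.

If the gap persists, the likeliest explanation is that some captured material cannot bind, because it is misfolded, modified or sterically hindered. Some heavy chain fragments (Fd) are also secreted from CHO as Fab-sized homodimers, which would be captured if that chain carries the tag but are unlikely to bind. An error in cytokine concentration would shift the KD but would not explain a low plateau.

Report the capture level, rate constants, KD, and observed and theoretical Rmax, describing the surface as about 60% active. Include the sensorgrams with fits and residuals.

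I'd only dig further if you need the active concentration for potency work, or if the percentage falls with storage or between batches. In that case, run SEC on the Fab with and without excess cytokine. If nearly all of it shifts into complex, the shortfall comes from the surface measurement. If a sizeable fraction stays behind, check for Fd homodimer by non-reduced intact LC-MS, since it looks like Fab on gels and SEC.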